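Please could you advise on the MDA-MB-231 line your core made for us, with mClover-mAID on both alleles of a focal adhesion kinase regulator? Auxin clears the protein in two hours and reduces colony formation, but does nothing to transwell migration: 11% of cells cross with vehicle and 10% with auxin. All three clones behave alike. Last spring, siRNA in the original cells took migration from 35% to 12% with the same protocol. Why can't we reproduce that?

Your vehicle cells already migrate like the knockdown (11% versus 12%), so the protein's migration function is probably compromised before auxin is added. A weakened fusion could still support colony formation while leaving auxin no migration effect to remove.

The likeliest causes are interference from the tag or leaky degradation by TIR1. Blot untreated clones beside the original cells with an antibody against the protein itself. If levels are low, try the TIR1 inhibitor auxinole, and if that restores them, move to OsTIR1(F74G) with 1 µM 5-Ph-IAA. Otherwise, check mClover localisation and rebuild with mAID-HA, or tag the other terminus. The bulk of mClover is only a suspect, so check that new clones migrate like their parent without auxin.

Before rebuilding, run the original cells, the untagged TIR1 parent and your clones in one transwell experiment, with and without auxin. A slow TIR1 parent implicates the background, while slow original cells implicate the assay or drift. If untagged cells migrate well, rescuing the clones with untagged cDNA would confirm the diagnosis.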